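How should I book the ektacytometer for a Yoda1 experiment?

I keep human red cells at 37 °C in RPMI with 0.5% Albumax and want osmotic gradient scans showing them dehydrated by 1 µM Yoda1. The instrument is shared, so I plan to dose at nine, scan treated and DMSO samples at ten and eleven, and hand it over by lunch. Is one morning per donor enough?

Best answer: Book the afternoon and next morning too. That dose dehydrates cells within 30 minutes in saline containing 2 mM calcium, but needs about 6 hours to do so detectably in RPMI/Albumax, probably because calcium is low. Your morning scans would likely show no hydration difference.

Scan treated and donor-matched DMSO cells at 0.5, 3, 6 and 24 hours. Include a 30-minute treatment in the calcium saline to show that the drug works. The timing rests on limited evidence, so check the onset on your instrument with one donor first.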